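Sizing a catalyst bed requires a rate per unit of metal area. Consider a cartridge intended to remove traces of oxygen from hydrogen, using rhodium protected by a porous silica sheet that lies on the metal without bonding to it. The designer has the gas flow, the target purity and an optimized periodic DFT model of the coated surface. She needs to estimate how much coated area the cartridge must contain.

The area depends on barriers that can change by roughly 0.7 eV with the sheet's unknown lateral position, so one frozen geometry gives false precision. Calculate one complete pathway with the sheet unconstrained, and another with its atoms held at their starting x and y but free in height. Both must include gases entering through the sheet and water leaving. Solve two kinetic models, then divide the required oxygen removal rate by each predicted rate per area. Agreement means sliding does not affect the sizing. Otherwise, quote both areas. Check absolute rates experimentally before building.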